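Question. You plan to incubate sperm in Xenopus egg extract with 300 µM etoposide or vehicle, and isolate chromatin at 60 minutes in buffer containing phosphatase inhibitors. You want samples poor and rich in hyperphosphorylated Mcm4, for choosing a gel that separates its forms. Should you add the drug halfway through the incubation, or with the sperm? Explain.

Model answer. Phosphate loss during isolation is already guarded against by the buffer. A subtler issue is that a drug present throughout may alter two processes, with one receiving all the credit. Valinomycin, for example, can both relieve an enzyme's opposing gradient and inhibit the enzyme, making it seem to move no charge.

Similarly, early etoposide can trap topoisomerase II, stunt nuclei and reduce bound Cdc7 independently of the checkpoint. This probably combines with checkpoint-driven dephosphorylation to lower the Mcm4 shift. However, that misleads only someone assigning a cause, and a gel reference serves however it lost its phosphate.

Add etoposide with the sperm, since addition at 30 minutes should leave the shift normal. Results vary between laboratories, so check the contrast with vehicle on the trial gels themselves, and choose the gel that separates the forms best.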